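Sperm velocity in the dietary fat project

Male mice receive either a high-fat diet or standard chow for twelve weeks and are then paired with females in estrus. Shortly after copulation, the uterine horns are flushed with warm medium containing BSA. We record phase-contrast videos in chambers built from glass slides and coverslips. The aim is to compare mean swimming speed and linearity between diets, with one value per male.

1. Coat both glass faces by dipping them, warm and clean, in molten 0.5–1% agarose in water, then draining and drying. On bare glass, most freshly ejaculated sperm become tethered by the head even with BSA present.
2. Build the chamber with the films inside and 100 µm spacers to give swimming room. Rehydrate with 37°C medium, then drain to avoid diluting the sample.
3. Before collecting diet data, compare coated and plain chambers using one fresh ejaculate. This is the essential check, because the coating is not guaranteed. Epididymal sperm would pass on either surface.
4. Score motile cells by eye as free, sometimes tethered or always tethered, since software can mistake tethering for slow swimming. Require roughly 90% free, with normal tail activity. Failing that, repair gaps in the film or test poly-HEMA.
5. Keep the time from mating to filming short and constant, because adhesiveness changes as samples age.
6. Calculate speed and linearity from free tracks, and log each male's tethered share. If the diets differ in that share, repeat the analysis with all tracks, since altered adhesion can imitate altered motility.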